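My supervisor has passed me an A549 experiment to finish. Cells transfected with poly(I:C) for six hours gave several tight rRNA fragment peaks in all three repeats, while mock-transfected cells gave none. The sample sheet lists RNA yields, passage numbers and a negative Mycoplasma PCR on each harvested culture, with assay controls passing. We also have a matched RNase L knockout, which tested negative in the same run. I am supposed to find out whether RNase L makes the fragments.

Tight peaks would make me hesitate if these were treated cells of unknown infection status, because Mycoplasma can produce a tidy pattern where clean cells would give a smear. But the sheet covers the very cultures that supplied this RNA, and they were negative. I can take the peaks at face value. Discrete rRNA cleavage is also a familiar result of the antiviral response to double-stranded RNA, so the ordinary genetic test is the right next move.

First I'll confirm by western blot that the parental cells express RNase L and the knockout lacks it. Then I'll seed both at equal density and give each poly(I:C), transfection reagent alone or no treatment. I'll keep the original dose and collect at two, four and six hours, on three separate days. Labelled poly(I:C) in spare wells will tell me whether uptake is comparable, since poor delivery could look like protection.

Next I'll extract each day's samples together and load similar amounts of RNA. I'll record the fragment sizes and divide the total abnormal area by the sum of the 28S and 18S areas, using identical windows throughout. Each value gets normalized to its own line's mock control. Anything too degraded to score still goes in the report.

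If the peaks vanish in the knockout, I'll restore normal RNase L and, separately, a catalytically inactive version at a similar level. Their return with only the active enzyme would tie them to its nuclease activity and rule out a quirk of the clone. If they remain in the knockout, I'll look at apoptosis next.

Last, I'll use northern probes against the ends of 28S and 18S to assign the fragments. If knockout and rescue agree, I'll write this up as RNase L-dependent rRNA cleavage.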